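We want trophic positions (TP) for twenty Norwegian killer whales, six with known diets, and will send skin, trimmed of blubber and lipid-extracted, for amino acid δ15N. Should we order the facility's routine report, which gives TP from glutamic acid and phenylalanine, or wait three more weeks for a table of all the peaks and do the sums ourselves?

Fat is the usual concern with whale biopsies, but your trimming and extraction cover that. What catches my eye is the ready-made calculation. Any such report assumes that your specimens respond like those used to calibrate it, and prints a tidy number whether they do or not.

This one expects the two amino acids to separate by 7.6‰ at each feeding step. They separate less in killer whales, so your predators would be listed near 2, alongside grazers.

Wait for the table. Discard peaks too small for duplicates to agree, then use proline, which yields reasonable values in Norwegian killer whale skin: TP = 1 + (Pro − Phe − 3.1)/4.5. It has a mixed record across labs and can misrank species, so try it on your six known animals first, and compare only skin from this population. The table also lets you cluster multi-amino-acid profiles, a better route to small dietary differences than falling back on threonine.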